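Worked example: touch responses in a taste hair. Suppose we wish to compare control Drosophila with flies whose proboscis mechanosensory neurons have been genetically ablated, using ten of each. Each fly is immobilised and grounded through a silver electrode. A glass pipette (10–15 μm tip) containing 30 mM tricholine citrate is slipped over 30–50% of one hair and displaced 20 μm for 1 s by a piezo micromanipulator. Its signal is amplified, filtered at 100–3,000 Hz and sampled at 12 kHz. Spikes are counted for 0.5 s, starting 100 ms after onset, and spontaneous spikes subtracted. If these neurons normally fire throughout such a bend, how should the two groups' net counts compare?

Tricholine citrate conducts the signal while suppressing the water-sensing neuron, so spikes evoked by bending should come from the mechanosensory neuron. Could moving the pipette add false spikes? Movement transients occur as the piezo starts and stops, and any ringing should fade within milliseconds to a few tens of milliseconds. Counting runs from 100 to 600 ms, while the pipette is stationary and well before its return at 1 s, and the filter removes slow baseline shifts. Movement therefore should not affect the count, whereas sustained firing will fill the window.

Controls should show clearly positive net counts, and ablated flies should show net counts near zero.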